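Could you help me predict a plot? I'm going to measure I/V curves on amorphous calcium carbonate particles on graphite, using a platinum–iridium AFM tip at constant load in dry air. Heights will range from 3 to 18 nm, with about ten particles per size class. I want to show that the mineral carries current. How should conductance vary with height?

As you vary the amount of material, you also vary the distance between the contacts. When two things change together, a trend expected from one may come entirely from the other.

A conducting particle should pass less current as it gets taller. But leakage between tip and graphite would also fade with height, so you may see a falling curve even if the mineral is an insulator, and mistake it for the particles' resistance. Being beyond the nanometre or two of tunnelling doesn't protect you, because leakage can last to about 20 nm, which covers your whole series. Other instruments lose it much sooner. Neither the effect nor the disagreement is understood, so check where yours stands.

Your plot needs two more series, vaterite as an insulator and gold as a conductor, on graphite with identical drying, tip type and settings. Use the slope near zero bias and the tip's actual height in contact. Your mineral's points become interpretable only beyond the height where vaterite has decayed to noise and gold has not. If that excludes them all, prepare smooth, continuous pieces around 100 nm thick. Conduction through those would support, though not prove, conduction in the small particles.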